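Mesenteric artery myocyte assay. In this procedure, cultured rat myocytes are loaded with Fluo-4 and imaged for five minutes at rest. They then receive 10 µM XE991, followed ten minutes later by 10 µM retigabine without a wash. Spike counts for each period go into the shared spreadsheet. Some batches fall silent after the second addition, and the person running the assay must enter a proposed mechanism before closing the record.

1. Profile the batch by quantitative PCR, because subunits determine the outcome. This XE991 dose leaves about half of Kv7.5-containing current, which retigabine can lift beyond baseline, while Kv7.4 hardly recovers.
2. Voltage-clamp cells in vehicle, XE991 and both drugs, because spiking does not prove complete block. Substantial leftover current that climbs back to the vehicle level supports a Kv7 mechanism. Findings vary among labs, so confirm this locally.
3. Withhold the label "off-target" until silencing persists under measured, near-complete block, because spared channels could otherwise explain it.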